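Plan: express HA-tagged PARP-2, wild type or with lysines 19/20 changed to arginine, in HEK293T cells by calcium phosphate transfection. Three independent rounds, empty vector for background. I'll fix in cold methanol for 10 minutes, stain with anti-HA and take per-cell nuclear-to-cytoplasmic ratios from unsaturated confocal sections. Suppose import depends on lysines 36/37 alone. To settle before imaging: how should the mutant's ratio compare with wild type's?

A classical nuclear localization signal works by binding importin alpha through a short cluster of basic residues. If import depends on lysines 36/37 alone, changing 19/20 leaves that signal intact, and arginine also preserves the local positive charge. Methanol fixation and HA detection should treat both constructs alike.

Could the substitutions change stability, for example by removing ubiquitination sites, so that the mutant accumulates to a different level? Possibly, but the readout is a ratio within each cell, so doubling the protein in both compartments leaves it unchanged. Abundance would matter only if it saturated import or nuclear binding, or dropped the signal to near background. Calcium phosphate transfection already gives a very wide spread of expression between cells, and a modest stability shift from two conservative substitutions should leave the two ranges largely overlapping.

The mutant's ratio should be about the same as wild type's, with both strongly nuclear and well above 1. I will subtract the empty-vector background and compare the constructs using the three rounds as replicates.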